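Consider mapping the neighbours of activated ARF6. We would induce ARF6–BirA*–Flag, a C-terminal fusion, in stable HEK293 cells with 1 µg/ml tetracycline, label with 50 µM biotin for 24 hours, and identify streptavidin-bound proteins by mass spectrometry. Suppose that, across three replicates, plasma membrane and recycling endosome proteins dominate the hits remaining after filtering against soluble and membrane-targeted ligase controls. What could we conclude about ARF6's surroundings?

Let's start with what BioID needs from a bait. It was developed on a nuclear lamin, a protein that tolerates a tag and stays put, so a day of labelling describes one place. ARF6 is smaller than the ligase and moves between membranes, so we should check both properties.

Could the tag send it somewhere it doesn't belong? ARF6 binds membranes through its myristoylated N-terminal helix. An N-terminal fusion would wreck that, but ours is at the other end, and there is no C-terminal prenylation signal to block, as there would be in RAS. To overturn our reading, much of the fusion would have to sit in a foreign compartment. We would then expect ER, mitochondrial or nuclear proteins to dominate, whereas we see ARF6's established locations. The tag may hinder individual partners, but gross mistargeting is unlikely.

What about movement? Over 24 hours we add up everywhere the bait has been, in whichever nucleotide state. ARF6 stays comparatively membrane-associated, and our two controls discount general cytosolic and membrane bystanders, so this should blur the timing while preserving the locations. It does affect the word "activated". A GTP-locked construct such as Q67L would report mainly the active state, with some bias towards compartments where it accumulates, while wild-type protein would report the whole cycle.

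We can therefore conclude that the fusion works mainly at the plasma membrane and recycling endosomes, consistent with ARF6's role in traffic between them. The hits are candidate neighbours that came within roughly 10 nm of the ligase during labelling, and they need not bind ARF6 directly. To call a particular neighbour activation-dependent, we would compare active and inactive baits at matched expression.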